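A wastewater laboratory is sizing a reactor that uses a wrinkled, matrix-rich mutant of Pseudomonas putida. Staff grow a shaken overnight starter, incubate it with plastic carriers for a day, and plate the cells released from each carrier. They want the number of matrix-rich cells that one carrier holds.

Ordinarily every colony is assigned to the inoculated type, which fails if faster-growing smooth descendants have spread.

Let the starter's smooth-to-wrinkled ratio be R. Ignoring further mutation, a growth-rate advantage s from making less matrix raises it to R × exp(st) after time t. Carrier colonization multiplies this by a, the relative success of smooth cells. Because the types can attach together, a need not be near zero. The harvest ratio is Q = aR × exp(st), giving a smooth fraction f = Q / (1 + Q).

Total colony-forming units are T = colonies × dilution factor × recovery volume / plated volume. Wrinkled units are T(1 − f), so using T overstates them by 1 / (1 − f).

Since R, s and a are unknown, measure f. Grow at least three starters from separate wrinkled colonies, disperse clumps, and score both types in each starter and each harvest. Report T, T(1 − f) and both fractions.

In wspF mutants of P. fluorescens, f can reach about a third this quickly. That estimate is tentative, and only these platings will show whether P. putida behaves similarly.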